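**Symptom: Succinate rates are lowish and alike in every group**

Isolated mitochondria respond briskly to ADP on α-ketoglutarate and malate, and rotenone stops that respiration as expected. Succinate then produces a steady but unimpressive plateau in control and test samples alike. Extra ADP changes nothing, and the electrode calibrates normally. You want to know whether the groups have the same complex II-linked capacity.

A succinate rate depends on the substrates added before rotenone. In brain mitochondria, α-ketoglutarate can cut it by more than a third and hide group differences, probably by favouring oxaloacetate, which inhibits complex II. Glutamate removes oxaloacetate.

Rerun every group with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate. Add 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate, and judge capacity from that plateau. The evidence is limited to mouse brain, so test both mixtures on your own preparations. The groups may still match.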